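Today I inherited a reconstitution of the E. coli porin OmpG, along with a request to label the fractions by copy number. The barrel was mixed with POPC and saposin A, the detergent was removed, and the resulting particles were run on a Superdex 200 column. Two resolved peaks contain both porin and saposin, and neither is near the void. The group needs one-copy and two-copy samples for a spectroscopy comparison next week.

The scaffold is saposin A, which assembles around its cargo from separate small subunits. A particle with more to enclose can recruit more of them, so its perimeter is free to grow.

That matters because a barrel with little external bulk would make me cautious in a tight circularized nanodisc. There, the closed belt forces a second copy to replace lipid, and the resulting compact particle can come off the column after the one-copy form. Nothing in this preparation imposes such a limit. Another OmpG can bring its surrounding lipid and additional saposin with it, which should increase the hydrodynamic radius.

I will therefore use the ordinary reading, with the earlier peak as the likely two-copy sample and the later one as the likely single-copy sample. I will collect the center of each, leave out the overlap, and reinject a little to see that each pool is stable. Since elution alone never gives an exact count, I will include our usual EM check before handing over the tubes.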